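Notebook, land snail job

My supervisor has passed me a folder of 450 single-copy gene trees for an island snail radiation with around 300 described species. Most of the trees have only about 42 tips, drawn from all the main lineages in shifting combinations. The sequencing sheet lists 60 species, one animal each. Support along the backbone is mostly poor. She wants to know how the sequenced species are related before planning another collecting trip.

Forty-two tips sounds sparse beside 300 species, so I need to settle the denominator. If all 300 were in the analysis, each gene would lack 86% of them. Scattered gaps on that scale can leave hybrid weighted ASTRAL less accurate than ASTRAL-III, and I would want Asteroid, unweighted ASTER and ASTRAL-III side by side.

But only 60 species were sequenced, and the others never enter the calculation. My missing fraction is 18/60, or 30%, comfortably within the range where weighting helps. The tips come from every main lineage, too, so I have no clade-limited loci to push me toward support-weighted ASTRID as the primary method.

I will therefore do the ordinary hybrid weighted ASTRAL run. That means getting aBayes values from the alignments, replacing each value s with (3s − 1)/2, and submitting the trees uncollapsed. Poorly supported backbone quartets will then count for less. Afterward I can cheaply compare the answer with weighted ASTRID and point out any conflicting groups when I hand it over.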